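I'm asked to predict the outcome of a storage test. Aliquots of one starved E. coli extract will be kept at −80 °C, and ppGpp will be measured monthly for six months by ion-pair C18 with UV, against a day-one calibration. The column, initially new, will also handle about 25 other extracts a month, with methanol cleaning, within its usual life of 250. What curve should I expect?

Two things age in this design, the sample and the device measuring it. If the device retains a little contamination from each use, it can progressively lose its response to a sensitive compound. That looks just like decay in storage.

By the second month, this column will be in the 30–50 injection range where ppGpp can develop a flat component overlapping the sharp one. Divalent metals are probably responsible, and methanol removes them poorly. If I integrate the sharp component, I could see an early plateau followed by a fall, even with perfectly stable aliquots. I can't predict its size or correct for it, and we might discard a sound archive.

To learn the real curve, I need the column maintained for ppGpp specifically. Once I've confirmed that it tolerates pH 8, I'll schedule 20–30 mL of 50 mM EDTA, pH 8.0, roughly every 20–25 injections, counting everyone's samples. Rinses of 5% acetonitrile go before and after, followed by the methanol and ion-pair reloading. A freshly prepared ppGpp standard every ten injections should show whether that interval holds area and shape steady. I'll also test a spiked extract before starting. If a raised baseline prevents reliable integration despite washing, I'll do the whole storage series by anion exchange.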